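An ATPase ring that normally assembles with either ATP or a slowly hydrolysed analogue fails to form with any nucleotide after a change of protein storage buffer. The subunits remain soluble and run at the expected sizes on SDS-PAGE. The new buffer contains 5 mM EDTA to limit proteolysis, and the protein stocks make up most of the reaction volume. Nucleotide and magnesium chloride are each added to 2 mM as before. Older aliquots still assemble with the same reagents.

The EDTA is almost certainly chelating the magnesium. The stocks bring in roughly 3 to 5 mM against only 2 mM MgCl2, leaving almost none for the Mg-nucleotide complex that assembly needs.

- Raise MgCl2 to 7 to 8 mM total. Check the pH, since chelation releases protons.
- To confirm, run that beside the unchanged reaction and an old aliquot with and without 5 mM EDTA.
- For future stocks, use 0.1 to 0.5 mM EDTA or EDTA-free protease inhibitors.

If extra magnesium doesn't rescue assembly, desalt into the old buffer. Continued failure could mean EDTA has stripped a structural metal such as zinc, in which case a fresh preparation is the safest fix.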